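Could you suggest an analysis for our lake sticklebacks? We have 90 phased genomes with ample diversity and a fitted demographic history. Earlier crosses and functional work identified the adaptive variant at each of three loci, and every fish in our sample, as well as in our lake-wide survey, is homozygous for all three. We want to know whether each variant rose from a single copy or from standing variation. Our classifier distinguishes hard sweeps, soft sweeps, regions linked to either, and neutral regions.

Your five classes will do. Training only on completed sweeps causes trouble when a favored allele is still segregating, because even a centered partial hard sweep tends to be labeled linked. That calls for additional partial-sweep classes, although reports are mixed and you should check by simulation if you meet such a locus. Here every fish is homozygous, so these sweeps have finished.

Simulate completed sweeps and neutral regions under the lake's history, train as usual, and center a window on each variant. Confirm that held-out hard and soft simulations are well separated, then read off your three calls.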